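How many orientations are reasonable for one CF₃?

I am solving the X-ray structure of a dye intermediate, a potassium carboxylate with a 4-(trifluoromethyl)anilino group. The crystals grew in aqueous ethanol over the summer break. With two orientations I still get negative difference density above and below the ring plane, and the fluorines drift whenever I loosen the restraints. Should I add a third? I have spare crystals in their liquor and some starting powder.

Before adding anything, find out whether those atoms are fluorine. A basic salt with NH para to CF₃, left for months in wet solvent, may have hydrolysed to a carboxylic acid. Your negative density would fit: COOH has ten fewer electrons and usually lies near the ring plane. A third orientation would just conceal the error better.

Calculate a difference map after refining without any terminal atoms on that carbon. Genuine CF₃ leaves a tripod with angles near 106°, or a smeared ring. An acid leaves a flat fork opening to roughly 123°, with arms near 1.21 and 1.31 Å. Ignore the bond to the ring, which is about 1.49 Å either way.

Then submit liquor, rinsed crystals and powder for accurate-mass negative electrospray. Conversion makes the molecule 23.998 Da lighter. This check matters because the reaction is sparsely documented and its rate is unknown.

If both tests point to carboxyl, refine two oxygens freely, place the proton, recheck the potassium count and correct the formula. If they support CF₃, return to your disorder model.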